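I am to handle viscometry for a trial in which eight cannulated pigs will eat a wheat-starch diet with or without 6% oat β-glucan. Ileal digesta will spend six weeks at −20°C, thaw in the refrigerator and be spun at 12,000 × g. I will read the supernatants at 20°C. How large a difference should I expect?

I notice that I will be measuring samples with a temperature history. Standard handling can silence a sensitive property without leaving visible damage. Geobacillus spores are like that: cleaned with ethanol and then given the customary heating, they barely germinate in sugar solution, so a responsive strain looks inert.

My questionable step is the freezer, and my sensitive property is thickening by dissolved β-glucan. The chains probably aggregate on freezing and stay that way through a gentle thaw. Both diets could therefore read little above water, and I would dismiss a fibre that works.

Since keeping everything cold can hide practically the whole effect, I will divide each supernatant. One portion stays unheated, while the other gets 10 minutes at 80°C in a sealed tube, then mixing and cooling. I expect heating to raise the β-glucan readings, perhaps tenfold or more. Controls roughly double, so I must heat them too and subtract heated control from heated treatment. I will report both sets at one shear rate, labelling the heated values as recoverable thickening capacity.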